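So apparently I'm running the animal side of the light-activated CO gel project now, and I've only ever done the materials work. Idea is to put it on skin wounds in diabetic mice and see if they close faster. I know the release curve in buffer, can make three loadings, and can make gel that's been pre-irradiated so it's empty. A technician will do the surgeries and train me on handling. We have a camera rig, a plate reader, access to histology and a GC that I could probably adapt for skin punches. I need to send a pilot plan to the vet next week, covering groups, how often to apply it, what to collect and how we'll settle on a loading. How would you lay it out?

I'd run five groups: dressing only, empty gel and your three loadings, all with identical illumination. Six mice per group is reasonable for choosing a loading and estimating variability for the main study. Use db/db mice of one sex, 10 to 12 weeks old, with glucose above 300 mg/dL. Streptozotocin is the alternative if you need type 1 diabetes.

Ask the technician for two 6 mm full-thickness dorsal wounds, splinted with silicone because mice otherwise heal largely by contraction. Treat both alike, since CO can travel, and count each mouse as one replicate. Randomize, balancing glucose and weight.

Start with about 50 µL per wound under a transparent dressing, replaced and illuminated every two days. Daily treatment may suit a brief release, but adds anesthesia and wound disturbance. First check release through the dressing by GC, and try two or three mice to rehearse and confirm the lamp warms skin by no more than a degree or two. Shield the gel from room light.

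Photograph with a ruler at each change and trace wounds blinded. At day 14, collect wounds for H&E, trichrome and CD31, bisecting through the center. Extend to day 21 if you need time to full closure. Measure blood carboxyhemoglobin shortly after illumination in a few empty-gel and top-loading mice. I'd keep skin CO optional, because tissue's own CO can hide a small, brief addition, so a flat reading wouldn't mean the gel failed. A topical gel may give a clear rise, but check that it tracks healing before using it to choose a loading.

State beforehand that you'll choose the lowest loading with near-best closure over time versus empty gel, supported by histology and without irritation or a substantial carboxyhemoglobin rise. If none helps, revisit release duration and frequency. Save an unilluminated loaded gel control for the main study.

The vet will also want anesthesia, analgesia (usually buprenorphine, as NSAIDs can affect healing), daily checks and humane endpoints, such as infection or 15 to 20% weight loss. Request a few spare mice, and agree now how to handle detached splints.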